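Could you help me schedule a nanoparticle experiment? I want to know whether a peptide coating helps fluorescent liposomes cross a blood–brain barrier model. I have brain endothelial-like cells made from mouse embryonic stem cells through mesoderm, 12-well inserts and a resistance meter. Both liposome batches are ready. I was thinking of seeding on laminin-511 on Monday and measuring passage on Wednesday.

Move the measurement to the following Monday or Tuesday. Two days suits many human stem-cell models, but these mouse cells tighten over about a week, and early leakage could hide the peptide's effect. Coat with 80 µg/mL collagen IV plus 20 µg/mL fibronectin, since laminin-511 gives roughly half the resistance. Feed daily with medium containing 10 µM retinoic acid. Track (resistance − blank) × area, and add liposomes on the plateau, around days 5–10, expecting roughly 350–400 Ω·cm². This timing rests on one cell line, so let your own readings settle the date.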